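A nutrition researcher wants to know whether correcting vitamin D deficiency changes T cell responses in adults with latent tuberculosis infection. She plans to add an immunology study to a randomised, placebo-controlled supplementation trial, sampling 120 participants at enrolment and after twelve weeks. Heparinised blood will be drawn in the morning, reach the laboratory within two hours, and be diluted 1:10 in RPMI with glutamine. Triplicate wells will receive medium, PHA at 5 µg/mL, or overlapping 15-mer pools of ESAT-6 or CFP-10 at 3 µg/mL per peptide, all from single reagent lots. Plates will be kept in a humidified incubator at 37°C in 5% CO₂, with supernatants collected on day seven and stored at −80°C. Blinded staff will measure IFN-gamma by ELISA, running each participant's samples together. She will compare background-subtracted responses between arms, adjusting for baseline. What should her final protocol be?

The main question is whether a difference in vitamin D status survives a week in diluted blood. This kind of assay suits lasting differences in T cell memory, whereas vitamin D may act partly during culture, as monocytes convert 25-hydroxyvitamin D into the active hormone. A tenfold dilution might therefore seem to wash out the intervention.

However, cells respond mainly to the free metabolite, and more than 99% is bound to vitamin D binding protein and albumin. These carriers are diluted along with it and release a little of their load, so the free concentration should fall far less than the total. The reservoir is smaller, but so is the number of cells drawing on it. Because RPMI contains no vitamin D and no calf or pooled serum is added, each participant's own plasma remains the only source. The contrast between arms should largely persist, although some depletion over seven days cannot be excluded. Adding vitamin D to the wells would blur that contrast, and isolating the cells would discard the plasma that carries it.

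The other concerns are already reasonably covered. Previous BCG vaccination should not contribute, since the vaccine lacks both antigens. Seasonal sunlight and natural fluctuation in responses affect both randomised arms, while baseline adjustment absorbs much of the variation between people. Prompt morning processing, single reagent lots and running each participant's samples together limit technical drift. That leaves the positive control. If the peptide wells came back blank, would anything distinguish unresponsive people from a failed stimulus? PHA would not, because it works whatever becomes of the peptides.

This matters for a reason that only experimental results could have suggested. Week-long diluted whole blood can respond poorly to peptide pools yet strongly to the corresponding proteins, possibly because plasma enzymes destroy the peptides too early. Support for this is limited and not every laboratory sees it, so she needs to check it herself. If it happens, there would be little response for supplementation to change.

I would keep the seven-day culture in autologous plasma, with no added serum or vitamin D, but stimulate with recombinant ESAT-6 and CFP-10 at 5 µg/mL, holding endotoxin below about 0.1 EU/mL in the well. A small pilot should first compare proteins with peptides, overnight and at day seven, in infected and uninfected volunteers. Once it shows a clear response specific to infection, she can proceed with the planned baseline-adjusted comparison.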